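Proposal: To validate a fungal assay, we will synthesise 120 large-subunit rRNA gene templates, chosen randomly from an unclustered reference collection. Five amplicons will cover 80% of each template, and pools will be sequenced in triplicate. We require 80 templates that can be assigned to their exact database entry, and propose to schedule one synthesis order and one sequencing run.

Review: This schedule assumes that seeing most of an item will usually distinguish it from all others. Among many close variants that is unsafe, since just one variant differing solely in the omitted stretch prevents assignment. Related fungal deposits may well do this to your templates. I suspect you would get fewer than 80, and need a second order, as triplicates only reread the same positions.

With 16S, six flawless amplicons at this coverage leave only about 40% of unclustered Greengenes sequences unique, compared with 21% for V4. Your rate is unknown, but that one would give you about 48 templates. Before fixing dates, run in silico PCR across your entire collection, group entries by the bases read in all five regions, and count those that amplify and are alone. Order from that list, and state what fraction of the collection it represents.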